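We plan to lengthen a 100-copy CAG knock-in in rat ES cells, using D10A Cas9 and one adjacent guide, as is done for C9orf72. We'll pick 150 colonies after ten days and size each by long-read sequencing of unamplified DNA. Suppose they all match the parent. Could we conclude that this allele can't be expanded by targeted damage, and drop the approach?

PCR bias against long alleles would be most people's objection, but you aren't amplifying anything.

I'd question the step from one sort of damage to all sorts. Where the product is made by repair, different lesions can give different results, and the lesion that works for one sequence need not work for the next. A negative then describes only the pairing that was tried.

You would have tried one nick, on one strand, beside a triplet, on the strength of a hexanucleotide result. In mouse ES cells, nicking expands C9orf72 but can give no detectable gains at FXN or TCF4, both triplets that a double-strand break can lengthen. The cause is unknown, so for your rat allele this is only a suspicion. Even so, you might abandon a usable line. Your result would merely put that nick's yield below about 2%.

At the mouse-integrated FXN repeat, one nearby cut with wild-type Cas9 ribonucleoprotein leaves most tracts as they were and adds 100–240 copies in some 3% of clones. Don't assume those figures for CAG, particularly as other labs have had mixed results. Check with a pilot of nuclease, nickase and untreated cells. Start from about 120 pmol of enzyme and 230 pmol of guide per two million cells, targeting unique sequence about 15 bp away, on each side if possible. Screen about 300 cut clones before giving up, which gives a 95% chance of catching a 1% event.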